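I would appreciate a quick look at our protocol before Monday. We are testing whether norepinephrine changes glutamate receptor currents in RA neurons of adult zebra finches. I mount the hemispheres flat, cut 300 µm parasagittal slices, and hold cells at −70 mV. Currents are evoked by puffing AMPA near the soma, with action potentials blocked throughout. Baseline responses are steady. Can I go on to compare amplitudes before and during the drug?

You can, and your flat slices are fine. The cutting plane matters when total input is measured by stimulating the HVC tract, because axons leaving the section drop out of the maximal current. That is when you would test a slope of about 26°, dorsal side down. Your puffed AMPA reaches the recorded cell's receptors directly, so tract continuity plays no part. Keep the puffer's position, pressure and pulse duration fixed, monitor series resistance, and compare baseline, drug and washout within each cell, alongside vehicle controls.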